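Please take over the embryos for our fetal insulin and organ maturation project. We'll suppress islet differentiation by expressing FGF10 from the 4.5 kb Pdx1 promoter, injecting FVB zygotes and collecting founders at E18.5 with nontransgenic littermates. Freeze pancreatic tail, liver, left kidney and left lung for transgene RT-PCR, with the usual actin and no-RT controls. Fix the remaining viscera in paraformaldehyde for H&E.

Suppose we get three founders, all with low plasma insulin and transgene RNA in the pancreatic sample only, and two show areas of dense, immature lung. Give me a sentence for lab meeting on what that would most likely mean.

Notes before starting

The tempting sentence is that low fetal insulin delays lung maturation. The direction bothers me, because excess insulin is what classically holds back surfactant production. Insulin deficiency could slow growth generally, but a circulating deficit should affect the lung fairly evenly. We would have discrete areas, in only two of three insulin-deficient animals.

Could pancreatic FGF10 reach the lung? It binds heparan sulfate tightly and acts over short distances, so I doubt it, even allowing for Pdx1 activity in stomach and duodenum. Uneven aeration or collapse can also make immersion-fixed E18.5 lung look dense. Littermates share that handling, though, and collapse alone would not produce crowded tubules lined by immature cuboidal cells. I am taking immature to mean that kind of change, absent from littermates.

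That leaves what "pancreatic sample only" establishes. These are injected founders, each with its own insertion site and copy number, and possibly mosaic. A promoter fragment can be active outside its normal territory, and transgene arrays can be silenced in some clones while staying on in others. Our RNA comes from the left lung, whereas every section comes from the right, so the abnormal tissue would never have been tested. Early embryonic cells mix widely, which makes a negative left lung decent evidence against widespread expression, but it cannot exclude a few expressing patches opposite. FGF10 is also precisely the signal that keeps distal lung epithelium in a progenitor state. A local source would explain both the appearance and the patchiness.

I favour that reading only moderately, since it needs the left lung to have missed expression twice. Before anyone credits insulin, I would run transgene in situ hybridisation on sections adjacent to the lesions. My sentence for lab meeting is: "All three founders had low insulin, and two had focal lung immaturity that most likely reflects patchy local FGF10 expression in the right lung, which our left-lung RT-PCR could not detect, so we cannot yet attribute it to insulin."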